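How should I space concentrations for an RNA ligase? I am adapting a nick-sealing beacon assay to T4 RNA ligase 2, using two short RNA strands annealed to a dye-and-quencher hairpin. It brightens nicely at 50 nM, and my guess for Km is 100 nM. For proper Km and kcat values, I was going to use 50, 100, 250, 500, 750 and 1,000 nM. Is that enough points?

Placement matters more than number here, since half your points may lie where the beacon is unreliable. In DNA ligation, a few hundred nanomolar beacon can delay the fluorescence rise, making a healthy enzyme look slower. That would tend to lower both fitted constants or mimic substrate inhibition. Whether your RNA version behaves similarly is uncertain, so check it.

Spread eight triplicate concentrations over roughly 10–225 nM, and add scouting wells at 300, 600 and 1,200 nM. Keep your fit well below any well that hesitates or slows. Divide initial slopes by the difference between the sealed and nicked calibration slopes, fit Michaelis–Menten, and calculate kcat = Vmax/[E]. You will reach only about two-thirds of Vmax, so expect wide intervals.

If rates turn down, run short, matched reactions with end-labelled substrate and no quencher on a urea gel. Fit a Ki only if fraction ligated × concentration drops there as well. If the high wells rise promptly and match the gel, include them. If Km turns out near your cutoff, use gel time courses.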